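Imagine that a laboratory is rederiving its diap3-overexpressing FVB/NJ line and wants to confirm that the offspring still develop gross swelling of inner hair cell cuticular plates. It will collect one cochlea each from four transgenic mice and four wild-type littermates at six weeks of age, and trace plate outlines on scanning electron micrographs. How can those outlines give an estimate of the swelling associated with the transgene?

A traced outline depends on the size the plate would ordinarily have, any swelling added by the transgene, shrinkage during preparation and the angle of view. To isolate swelling, we need to hold the technical factors steady and have a baseline from which swollen plates stand out.

That baseline can fail in older animals. In one FVB/NJ colony, wild-type plates are enlarged and knobbed by four months, and their area then overlaps with that of diap3 plates. These mice, however, will be six weeks old. Wild-type plates look regular at one to two months, so ordinary surface imaging can reveal gross swelling.

Begin with the technical factors. Fix, dry and coat both genotypes together so that shrinkage is comparable. Photograph the same cochlear position at the same angle, since a tilted surface looks smaller in projection.

Next, turn outlines into counts. Write down what qualifies as gross swelling, conceal the genotypes and apply that definition to every clearly visible plate. For a cochlea with n cells examined and k swollen plates, the swollen fraction is p = k/n. Calculate a separate fraction for fused bundles, which are a different feature of the phenotype.

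Cells in one ear share an animal and a preparation, so each mouse contributes one value of p. Average the four values within each genotype. The wild-type mean estimates how often the definition flags plates without the transgene, which gives:

Excess swollen fraction = mean p in transgenics − mean p in wild types.

Expect the second term to be small. If many of these young control plates are flagged, review the definition and the preparation, then repeat the scoring. Otherwise, report the difference with its uncertainty and the individual values.

Nothing in this estimate requires a view of the plate's interior. Go ahead with scanning microscopy and the littermate comparison as planned.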